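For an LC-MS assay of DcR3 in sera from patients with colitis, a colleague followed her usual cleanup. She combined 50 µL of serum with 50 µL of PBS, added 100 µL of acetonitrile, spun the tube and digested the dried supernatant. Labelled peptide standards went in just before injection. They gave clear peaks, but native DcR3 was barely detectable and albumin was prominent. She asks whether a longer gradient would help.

Replace the PBS with pure water, and then raise the acetonitrile to 60%. Salt lowers the solvent percentage at which small proteins such as DcR3 precipitate. Her present 50% leaves too much albumin dissolved, but raising it with PBS still present risks sending DcR3 into the pellet too. No gradient can recover that loss.

The corrected mixture is 50 µL of serum, 50 µL of water and 150 µL of acetonitrile. It needs no urea, as the solvent is itself partly denaturing. She should bath-sonicate it for 10 minutes at 20 °C, spin for 10 minutes at 12,000 × g, and dry the supernatant under vacuum.

Her standards never went through precipitation, so their peaks say nothing about it. She needs to compare intact DcR3 spiked before and after that step. Because the usable range is only loosely established, she should also try 45–70% solvent in five-point increments, checking pellets and supernatants by stained gel and DcR3 immunoblot. The lowest setting that removes albumin and spares DcR3 is the one to adopt.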